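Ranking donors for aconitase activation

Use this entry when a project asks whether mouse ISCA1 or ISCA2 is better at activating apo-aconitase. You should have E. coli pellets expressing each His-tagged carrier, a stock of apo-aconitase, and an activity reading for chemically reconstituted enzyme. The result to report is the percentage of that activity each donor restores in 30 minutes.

1. Settle each donor's purification first, or the ranking may reflect handling damage. Start ISCA2 in the glovebox and ISCA1 cold in air. ISCA1 can precipitate anaerobically but remain soluble and almost fully loaded on the bench.
2. Process half of each pellet in the opposite atmosphere, keeping buffers unchanged. Findings vary between labs and need local confirmation.
3. Compare UV-visible spectra before yields, because an oxygen-altered cluster can stay bound. If they differ, use the glovebox material.
4. If they match, use the route recovering more cluster. Multiply moles of soluble dimer by iron or sulfide per monomer, whichever is lower, so that empty protein isn't counted.
5. If air alone succeeds, confirm cluster type by whole-cell Mössbauer spectroscopy on induced and uninduced ⁵⁷Fe cultures, since you lack an unexposed reference.
6. Avoid stripping and reloading ISCA1, because its apo form is unstable.
7. Run every transfer anaerobically with DTT, supplying equal donor iron and at least four irons per aconitase. Building [4Fe–4S] takes two [2Fe–2S] clusters plus electrons.
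8. Express the 30-minute activity as a percentage of the reconstituted control, so both donors share one scale.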